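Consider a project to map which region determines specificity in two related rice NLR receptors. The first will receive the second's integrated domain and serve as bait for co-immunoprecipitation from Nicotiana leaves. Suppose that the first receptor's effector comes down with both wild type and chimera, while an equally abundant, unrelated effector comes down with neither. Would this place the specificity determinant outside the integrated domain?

General stickiness is the obvious concern, but the unrelated effector's empty lanes answer it.

More consequential is that one component is replaced while the measurement pools every means of attachment. Whenever another process maintains an outcome, the missing component appears dispensable. Searches for targets of the bacterial enzyme DsbA suffer from this: some proteins that it normally oxidises still form disulfides in its absence, probably by reacting with air, and are overlooked.

In this project, the retained receptor could sustain the band after the contact responsible for recognition has gone. An original effector can co-precipitate in this way with no detectable affinity for the replacement domain and no ability to activate the chimera. The investigator would then dismiss the very domain that determines specificity. How widespread this is among receptors remains unknown.

The first experiment should therefore include a receptor whose integrated domain is deleted and whose flanking domains are joined. Test it, the wild type and the chimera against each parent's effector. Measure binding to the purified replacement by calorimetry or gel filtration, and separately score cell death with the helper NLR, including no-effector and no-helper controls. Read a deletion-resistant band without binding or death as unproductive association. If activation switches with the domain, assign specificity to that domain, even though the old band persists.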